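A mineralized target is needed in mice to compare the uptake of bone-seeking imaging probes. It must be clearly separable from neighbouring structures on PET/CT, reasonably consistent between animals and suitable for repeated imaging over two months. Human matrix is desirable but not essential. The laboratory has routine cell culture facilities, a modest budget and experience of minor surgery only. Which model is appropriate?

I would use a subcutaneous BMP-2 ossicle, which provides vascularized, remodelling bone after minor surgery. Load about 5 µg of rhBMP-2 onto a 4 to 5 mm absorbable collagen sponge and implant it in ordinary mice of one strain, sex and age. Choose the lateral chest, clear of the spine, scapula, kidneys and bladder.

Confirm mineralization by CT at four weeks, then begin imaging. Uptake changes as the ossicle matures, so randomize probe order, normalize to CT mineral content and use the femur as a reference.

If human matrix becomes a priority, implant uniform devitalized human cancellous cores, although their uptake mainly reflects perfusion and mineral binding. Porous hydroxyapatite discs are a cheap, stable option when binding alone matters. Avoid cell-laden hydrogels mineralized only in culture, since without BMP-2 at implantation their mineral may be gone after about five weeks, partway through your imaging.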